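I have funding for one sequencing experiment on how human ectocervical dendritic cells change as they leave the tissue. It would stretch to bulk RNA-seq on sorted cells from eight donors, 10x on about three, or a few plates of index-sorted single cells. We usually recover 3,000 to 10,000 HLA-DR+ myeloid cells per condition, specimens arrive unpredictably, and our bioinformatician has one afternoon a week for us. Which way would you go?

I'd choose bulk RNA-seq on eight paired donors. Donor variation will be substantial, your cell numbers suit a low-input protocol, and frozen lysates can wait until the last specimen arrives. The analysis also fits into an afternoon a week.

The main risk is mistaking a change in subset composition for a change within cells. Sort defined populations, prioritising CD1c+ dendritic cells and keeping CD14+ cells separate, and check beforehand that your gates hold after emigration. Compare fresh, emigrated and, if affordable, cultured but retained cells, since that third group helps separate leaving from simply being cultured. I'd give up a second subset to include it.

Aim for a consistent 500 to 1,000 cells per sample, sorted directly into lysis buffer and stored at minus 80°C. Give emigrants the same enzyme exposure as the tissue. Check cDNA quality on a trial specimen, then prepare libraries together, sequence about 20 million reads each, and include donor in the DESeq2 model. Save the flow files to track subset proportions.

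Index-sorted plates would be better if your gates blur after emigration, as they link surface phenotype to each transcriptome and can also be banked. I'd pick 10x only if discovering unknown states were the main aim, since cell losses, scheduling and three donors all work against you.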